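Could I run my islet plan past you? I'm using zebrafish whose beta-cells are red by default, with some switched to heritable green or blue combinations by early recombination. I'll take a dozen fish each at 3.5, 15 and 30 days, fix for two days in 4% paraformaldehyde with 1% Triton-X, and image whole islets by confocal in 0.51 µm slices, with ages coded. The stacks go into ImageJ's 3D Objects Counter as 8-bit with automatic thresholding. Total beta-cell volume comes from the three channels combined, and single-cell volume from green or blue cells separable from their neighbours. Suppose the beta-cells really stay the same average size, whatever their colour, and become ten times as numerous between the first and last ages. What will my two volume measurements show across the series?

If I picture myself as one of these beta-cells, fixative and detergent reach me together. My membrane becomes leaky while my proteins are crosslinked, and over two days I may shrink and dim somewhat. I could be reached later in an older fish, but once fixed I cannot grow or divide, and modest shrinkage should be similar across ages.

Next the laser finds me, and the threshold decides where I end. Deep in a large islet I look dimmer, so my edge may be trimmed. If I am roughly ten micrometres across, I span about twenty slices, and a 5% diameter error changes my volume by about 15%. That is far short of tenfold. If I touch a neighbour of my own colour, I am dropped from the single-cell measurement, but I still count in the total. That exclusion would mislead only if separable cells differed increasingly in size with age, and nothing here suggests they do.

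I therefore expect single-cell volume to stay approximately flat while total volume rises about tenfold from 3.5 to 30 days, with day 15 presumably in between. Dividing total by single-cell volume should correctly attribute the growth to cell number.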